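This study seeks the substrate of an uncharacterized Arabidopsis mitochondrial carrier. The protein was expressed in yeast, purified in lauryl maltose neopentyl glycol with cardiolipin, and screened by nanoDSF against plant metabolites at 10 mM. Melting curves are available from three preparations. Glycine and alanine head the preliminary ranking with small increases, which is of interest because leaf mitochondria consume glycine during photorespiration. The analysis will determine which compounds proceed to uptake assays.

Selection will depend on comparison between proteins, because 10 mM glycine or alanine can stabilize carriers nonspecifically by about 0.5–1°C. Repeatability, chemical resemblance and inactivity of other metabolites will not count as proof of recognition. Both compounds will be retested at 10 and 50 mM on the target and the phosphate, dicarboxylate and ADP/ATP carriers under matched conditions, subtracting each protein's compound-free melting temperature. Compounds will advance if the target's shift clearly exceeds the comparison shifts, given variation between preparations. Otherwise, we will report no convincing candidate and screen further metabolites.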